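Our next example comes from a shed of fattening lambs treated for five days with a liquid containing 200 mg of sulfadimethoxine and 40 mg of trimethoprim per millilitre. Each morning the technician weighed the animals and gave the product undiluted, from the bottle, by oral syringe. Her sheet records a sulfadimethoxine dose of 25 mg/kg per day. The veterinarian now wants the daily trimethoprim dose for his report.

Records like these arise because people track one ingredient and let the label supply the other. That becomes risky when concentrated stock travels through a dosing pump and pipework, where most of the trimethoprim can be lost while its partner arrives near target. Then each drug needs assaying at the trough.

But these lambs received undiluted product straight into the mouth, so the labelled ratio holds. Multiply 25 by 40 over 200, and report an administered trimethoprim dose of 5 mg/kg per day.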